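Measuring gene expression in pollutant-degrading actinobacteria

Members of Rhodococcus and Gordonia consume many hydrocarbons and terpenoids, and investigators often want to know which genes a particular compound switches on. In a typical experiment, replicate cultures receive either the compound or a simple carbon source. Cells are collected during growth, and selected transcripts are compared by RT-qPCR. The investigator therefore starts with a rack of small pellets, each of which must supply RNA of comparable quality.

The mycolic acid coat of these bacteria makes mechanical disruption look necessary. Yet large steel beads seldom deliver intact RNA, probably because they shear it. Lysozyme works almost every time, provided that enough is used. One unproven explanation for the high dose is that negatively charged surface polymers capture the positively charged enzyme before it reaches the wall.

About 10 mg of drained cells are incubated in 100 µL of 40 mg/mL lysozyme for one hour at 37 °C, without detergent. The digest then receives the lysis buffer of a silica column kit and is purified accordingly. The column is an essential part of the method, since TRIzol extraction of such digests generally fails.

The product is treated with DNase and tested in reactions lacking reverse transcriptase. Sound RNA shows two distinct ribosomal bands, with 23S roughly half again as bright as 16S.

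Experience with this approach is narrow, so a new strain or kit deserves a pilot extraction. Because transcripts might change during incubation, small or transient effects need confirmation in cells stabilized at harvest.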